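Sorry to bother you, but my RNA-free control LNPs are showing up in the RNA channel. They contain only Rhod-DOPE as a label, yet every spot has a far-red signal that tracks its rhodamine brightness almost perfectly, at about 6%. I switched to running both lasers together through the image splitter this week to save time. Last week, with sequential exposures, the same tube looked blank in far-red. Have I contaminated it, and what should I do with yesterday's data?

Your tube is almost certainly fine. This is rhodamine bleed-through: its emission tail extends into the far-red, and with both lasers on, that light is recorded as RNA signal. A fixed 6% ratio and a blank sequential image are just what you'd expect. To confirm, image the control with each laser alone. The far-red spots should appear with green excitation and vanish with red.

Yesterday's data should be recoverable. Register the two channels, subtract local background, and fit far-red against rhodamine intensity for the RNA-free control, recorded at yesterday's settings. For each sample spot, subtract that slope (about 0.06) times its rhodamine intensity from its far-red intensity, excluding saturated spots.

The corrected control should centre on zero. Keep the negative values, and use its scatter at each rhodamine brightness to set your RNA-positive threshold, because subtraction leaves the extra noise behind. Redo any empty fractions or loading versus size plots, since bleed-through makes empty particles look loaded, especially large ones. If a conclusion rests on weak RNA signals in bright particles, reimage that sample.

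For immobilised particles, I'd go back to sequential exposures, far-red first. Alternating the lasers frame by frame with the splitter in place will keep most of the time saving.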